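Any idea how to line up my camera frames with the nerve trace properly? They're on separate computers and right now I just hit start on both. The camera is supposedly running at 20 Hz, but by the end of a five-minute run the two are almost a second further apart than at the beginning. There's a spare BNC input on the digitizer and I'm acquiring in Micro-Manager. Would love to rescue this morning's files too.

Record the camera's exposure output on that spare BNC, which puts every frame on the nerve trace's clock. Your drift is about 0.3%, probably because the true frame interval is nearer 50.17 ms than 50.

1. Connect the output, often called Fire or Exposure Out, and enable it in Micro-Manager's Device Property Browser if necessary.
2. Sample it at 5 kHz or more. Start the digitizer first and stop it last, with Live mode off.
3. Use each pulse's midpoint as the frame time, and check that pulse and frame counts match.

If the camera has no output, flash an LED into the field near the start and end of each run and record its drive voltage.

This morning's files are probably recoverable. Extract ElapsedTime-ms for each frame from the original metadata and check for gaps. These stamps can jitter, so fit a line through each uninterrupted stretch to get the real interval. Then match swim onsets to calcium onsets early and late in each run, and fit nerve time as a scale factor times camera time plus an offset. Test the fit on an episode in the middle.

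Expect accuracy of a frame or two. That is enough for matching episodes, but not for measuring latency, since aligning on activity removes the real delay.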